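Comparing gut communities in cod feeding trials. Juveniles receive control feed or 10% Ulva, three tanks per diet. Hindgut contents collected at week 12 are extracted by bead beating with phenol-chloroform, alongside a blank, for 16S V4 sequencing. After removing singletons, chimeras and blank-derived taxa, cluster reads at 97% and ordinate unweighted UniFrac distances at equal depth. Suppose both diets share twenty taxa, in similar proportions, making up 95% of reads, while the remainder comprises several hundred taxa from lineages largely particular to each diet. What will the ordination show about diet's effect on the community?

The ordination will probably separate the diets clearly, even though 95% of the community, by reads, is essentially the same. Unweighted UniFrac scores only presence or absence on the tree, so a taxon with a few reads counts as much as a dominant one. Here, several hundred scarce taxa on largely diet-specific branches will outweigh the twenty shared ones. Removing singletons and equalising depth will not undo this, provided the depth still samples that 5%. The separation therefore shows a change in rare membership, possibly including transient, feed-borne bacteria. To assess the bulk community, add weighted UniFrac or Bray–Curtis, which should show much less separation, and treat tanks as the replicates.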